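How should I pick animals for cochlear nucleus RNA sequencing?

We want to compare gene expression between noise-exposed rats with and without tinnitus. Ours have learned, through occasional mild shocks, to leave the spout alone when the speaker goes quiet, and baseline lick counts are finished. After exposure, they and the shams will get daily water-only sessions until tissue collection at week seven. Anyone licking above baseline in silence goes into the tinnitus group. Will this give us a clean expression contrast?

Sorting by baseline is customary, but water-only sessions weaken suppression even in shams. Your tinnitus group would include unaffected rats, diluting expression differences however deeply you sequence.

Protect the labels by leaving every animal, shams included, on its baseline current and intermittent schedule until collection. Punish no more than half of silent licks, with at most two shocks per preceding band and ten per session. This holds controls steady without abolishing tinnitus-like licking. Provided shams remain suppressed, sequence exposed rats that are consistently above, or consistently within, the cutoff across weeks five to seven.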